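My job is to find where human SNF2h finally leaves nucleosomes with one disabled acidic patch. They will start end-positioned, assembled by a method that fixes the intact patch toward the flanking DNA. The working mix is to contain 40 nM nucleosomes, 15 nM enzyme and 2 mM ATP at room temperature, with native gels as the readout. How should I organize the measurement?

Mixed octamer orientations would be most people's first worry, but the assembly method deals with that.

I'm more troubled by the word "finally". I must choose when to stop watching an impaired system, and over a short interval, crawling looks like standing still. I remember that some Arabidopsis mutants can seem fully susceptible to mildew, probably because scoring comes before their late patches of dead tissue restrain it.

My late event would be movement beyond the center, since ISWI motors drive the octamer toward its intact patch. With limiting Drosophila ACF, this takes overnight to days, probably from slow equilibration. I can't assume that timing for SNF2h, but my enzyme is outnumbered too, so I could wrongly report ordinary centering.

I'll therefore treat an early centered plateau as a possible intermediate. The pilot gets samples at 0, 1, 4, 16 and 60 minutes, then 4, 17, 48 and 90 hours, with a no-ATP tube throughout. A parallel reaction with excess SNF2h should show the destination earlier. If movement stalls, I'll give separate aliquots fresh ATP or enzyme. I'll call a position final only when well-separated late samples agree with each other and with the excess reaction.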